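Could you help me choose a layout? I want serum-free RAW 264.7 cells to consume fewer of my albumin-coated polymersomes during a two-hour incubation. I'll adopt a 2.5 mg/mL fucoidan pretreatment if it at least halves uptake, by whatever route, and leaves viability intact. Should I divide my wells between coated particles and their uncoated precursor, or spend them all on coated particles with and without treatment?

A blocker-versus-vehicle comparison can mislead when a reagent has two effects and you attribute their sum to one. Iodide given repeatedly to remove peroxide from flower buds, for instance, also raises the petals' superoxide signal for unknown reasons, confusing which oxidant shapes the cells. Likewise, saturating fucoidan enhances bare polymersome uptake in your system, so anyone estimating scavenger receptor involvement needs bare particles for reference.

You, though, will accept a reduction by any route. Enhancement may well offset some blockade, but what remains is exactly the benefit you would get, and no result with uncoated particles could change your decision.

Take the second layout. Compare background-subtracted medians across independent cultures, and adopt fucoidan if uptake is at most half the vehicle value and the cells stay viable.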